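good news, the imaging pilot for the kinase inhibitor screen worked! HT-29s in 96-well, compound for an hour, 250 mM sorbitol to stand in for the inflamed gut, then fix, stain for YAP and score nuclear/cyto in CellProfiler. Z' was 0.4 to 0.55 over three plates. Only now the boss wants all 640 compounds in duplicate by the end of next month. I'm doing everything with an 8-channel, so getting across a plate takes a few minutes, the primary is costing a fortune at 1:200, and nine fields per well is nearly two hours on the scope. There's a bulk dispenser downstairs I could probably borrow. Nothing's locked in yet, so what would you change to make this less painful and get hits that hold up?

Revisit the sorbitol first. The osmotic rise in mouse colon recovering from colitis matches about 100 mM, which can lower YAP phosphorylation through OXSR1. At 250 mM phosphorylation tends to rise, even if YAP enters the nucleus, so you could find the wrong kinases. Evidence is mixed, so check 0, 50, 100, 250 and 400 mM at 20 minutes in your HT-29s by imaging and phospho-S127/total YAP blot. If it holds, screen at 100 mM.

Borrow the dispenser, especially for sorbitol and fixative. YAP shifts within minutes, so add both in the same order and at the same pace.

I'd move to 384-well, making four plates with 32 controls of each type per plate. If compound transfer is too awkward, stay with sixteen 96-well plates. Try the primary at 1:400 and 1:800 overnight, in 15 to 20 µL for 384-well, pipetted to avoid dead volume. Reanalyze your pilot with two to four fields, keeping roughly 300 cells per well.

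Confirm Z' on one plate with the final setup, without raising sorbitol to improve it, then run duplicates on different days with different layouts. Flag wells with low cell counts, since density shifts YAP. Retest hits as dose responses with and without sorbitol, then confirm with an unrelated inhibitor of the same kinase.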